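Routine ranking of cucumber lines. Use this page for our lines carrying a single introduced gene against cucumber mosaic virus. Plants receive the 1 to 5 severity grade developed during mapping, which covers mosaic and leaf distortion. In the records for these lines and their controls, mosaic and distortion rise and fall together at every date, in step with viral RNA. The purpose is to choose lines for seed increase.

Use the existing combined grade to rank the lines. Such a grade misleads when a gene relieves one symptom while another persists and holds the score up. Here both symptoms follow each other and viral load in the transgenic material itself, so one number represents them fairly.

1. Randomise about ten plants per line among empty-vector controls, so that bench position does not favour any line.
2. Grade coded plants beside mocks of the same line. Coding keeps expectations out of the scores, and mocks show normal leaf shape.
3. Read the plants on several dates, timed to disease in the controls, because early protection may not last.
4. Compare each line's grades with the controls by Mann–Whitney, since grades are ordinal. Correct for the number of comparisons to limit chance findings.
5. Run the usual RT-qPCR on young leaves of the leading lines, because a claim of resistance requires less virus.
6. Increase seed from lines with reproducibly low grades and loads, as these are the best protected.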